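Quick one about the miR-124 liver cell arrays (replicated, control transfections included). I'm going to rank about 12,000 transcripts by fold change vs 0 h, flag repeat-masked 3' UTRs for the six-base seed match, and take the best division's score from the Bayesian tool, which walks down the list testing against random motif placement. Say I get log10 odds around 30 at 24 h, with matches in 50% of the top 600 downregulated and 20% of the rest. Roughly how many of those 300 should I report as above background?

Trying many divisions does give chance more opportunities to produce a peak. But even treating all 12,000 as independent would cost only about four log10 units, and neighbouring divisions are highly correlated. That barely dents a score of 30. Choosing the best cutoff may flatter the excess slightly, but chance won't turn 20% into 50% across 600 transcripts.

Longer UTRs also carry more chance matches, so the background could be higher in your top group. To explain the whole difference, those UTRs would need to be roughly three times as long as the rest, which is unlikely. A modest length difference could trim the estimate, and you can check that from the sequences you already have.

At the background rate, you would expect 120 matches among the 600, so report roughly 180 of the 300 as above background, or about 60%. Describe this as an estimated excess of seed-bearing downregulated transcripts, since the count doesn't identify which 180 are direct targets.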